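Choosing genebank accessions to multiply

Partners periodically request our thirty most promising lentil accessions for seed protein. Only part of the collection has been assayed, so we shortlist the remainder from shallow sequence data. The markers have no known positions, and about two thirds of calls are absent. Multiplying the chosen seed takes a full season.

With two thirds absent, imputation tends to look worst at recovering calls while offering most for prediction.

1. Fill gaps by random forest regression on other markers, because means make accessions look too average.
2. Continue even if median per-marker recovery R² is practically nil, because relatedness can emerge from many weak estimates.
3. Score forest and mean filling by cross-validated protein prediction, on common repeated folds and within genetic groups, because benefits in lentil are uncertain.
4. Shortlist with the stronger predictor, since ranking determines which seed gets multiplied.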